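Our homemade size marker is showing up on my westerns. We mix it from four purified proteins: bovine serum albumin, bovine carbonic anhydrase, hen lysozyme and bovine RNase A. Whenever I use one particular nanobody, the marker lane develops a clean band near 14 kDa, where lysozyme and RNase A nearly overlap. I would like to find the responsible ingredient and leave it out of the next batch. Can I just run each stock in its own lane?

Yes, one stock per lane is the right experiment.

Overlapping proteins need extra thought when they are natural partners. Histones H2A and H2B, for instance, migrate together and probably rebuild their dimer on the membrane, so a nanobody can detect their shared band while ignoring either one alone. That situation calls for paired lanes, followed by overlay and ELISA. Your two candidates are unrelated enzymes from different animals, and each folds independently. They have no natural heterodimer to rebuild, so you can proceed normally.

1. Take the same stocks that went into the marker, since an impurity in one bottle could be responsible. Dilute each to the amount present in your usual marker load.

2. Prepare them with your normal sample buffer, reducing agent and heating step.

3. Load a prestained ladder, the complete marker as a positive control, and the four stocks individually. Leave a buffer lane between lysozyme and RNase A so that spillover cannot confuse them. Repeat this set on the other half of the gel or on a second gel.

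4. Run and transfer as before. Stain with Ponceau and photograph the membrane to establish that both small proteins were retained.

5. Block both sets. Give one the nanobody followed by detection reagents, and give the other detection reagents only. Image them at the same exposure.

6. Look for the stock that reproduces the 14 kDa band. If it appears only with nanobody, the nanobody is binding something in that stock. If it appears in both sets, the detection reagents are contributing.

7. Mix a small batch without that ingredient and blot it beside the old marker to check that the band has gone.

Both enzymes are basic proteins, and a heavy load can attract probes nonspecifically, so a positive lane need not mean a specific epitope. For cleaning up your marker, knowing which bottle to omit is enough.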